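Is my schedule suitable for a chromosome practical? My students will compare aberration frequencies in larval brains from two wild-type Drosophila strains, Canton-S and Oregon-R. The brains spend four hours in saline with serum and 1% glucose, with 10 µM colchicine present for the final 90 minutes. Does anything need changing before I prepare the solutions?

Your schedule is fine. Glucose causes trouble with arrest in pyridoxal kinase mutant brains, where a large minority of dividing cells keep their spindles in colchicine. Including 1.7 mM tyrosine partly corrects that. Both of your strains are wild type, and wild-type brains lose their spindles normally even in 1% glucose, so you need no supplement. Carry on with hypotonic treatment and fixation, and have the students report aberrations per 100 metaphases for each brain. Warn them that breaks will be rare.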